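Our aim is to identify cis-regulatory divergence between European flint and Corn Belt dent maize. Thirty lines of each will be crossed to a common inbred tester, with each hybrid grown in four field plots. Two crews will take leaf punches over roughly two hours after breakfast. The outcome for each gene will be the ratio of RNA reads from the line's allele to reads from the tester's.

Flint and dent hybrids must be interleaved in both space and time. Each of four randomised blocks will therefore consist of neighbouring flint and dent pairs, which crews will punch as they reach them, noting crew, plot, time and order.

A direct comparison would assume that the tester allele cancels every sampling influence. Yet in field maize leaves, hundreds of genes change in allelic ratio with collection order over about an hour and a half, although most show no detectable change. It is unresolved whether the hour or the location causes this, so we balance both.

Following reference-bias filtering, which leaves order effects in place, we will plot group against order and position. Given overlap, the model for each gene will be:

log2(line/tester) ~ group + block + team + team:(order + order² + order³)

Here team identifies the crew, and weights will reflect the precision expected from read counts. The tally of order-associated genes will appear beside the tally of group differences. We will claim divergence, for these leaves and conditions, only where groups were interleaved and the difference survives adjustment.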